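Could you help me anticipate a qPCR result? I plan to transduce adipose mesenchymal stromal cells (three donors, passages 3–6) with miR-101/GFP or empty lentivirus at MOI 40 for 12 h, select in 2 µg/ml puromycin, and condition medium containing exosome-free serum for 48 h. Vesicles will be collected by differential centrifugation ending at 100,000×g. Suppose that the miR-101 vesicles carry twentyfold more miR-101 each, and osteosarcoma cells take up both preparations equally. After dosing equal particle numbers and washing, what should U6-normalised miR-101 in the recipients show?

The qPCR will count the recipients' own miR-101 together with whatever the vesicles deliver. U6 comes overwhelmingly from the recipient cells, so it should be a steady denominator. If each cell contains E endogenous copies and gains D from control vesicles, equal uptake gives a ratio between your groups of (E + 20D)/(E + D).

One might wonder about lentivirus, which would pellet at 100,000×g and could make the recipients express miR-101 themselves. However, the vector does not replicate, and the inoculum is removed at 12 hours, then diluted and inactivated over days of selection and medium changes before conditioning. Carryover should be too small to drive the result.

The size of the increase therefore depends on dose relative to the endogenous pool. As rough illustrations, if control vesicles add 1% of that pool, the ratio is about 1.2. If they add 10%, it is about 2.7, and if they match it, about 10.5. Vesicles generally carry very little of any one microRNA, so an adequate dose and a low recipient baseline both favour a clear difference. Untreated wells will give you that baseline.

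Expect higher U6-normalised miR-101 in cells given the miR-101 vesicles, with empty-vector recipients at or slightly above untreated levels. The difference should grow with dose but remain below twentyfold, probably well below.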